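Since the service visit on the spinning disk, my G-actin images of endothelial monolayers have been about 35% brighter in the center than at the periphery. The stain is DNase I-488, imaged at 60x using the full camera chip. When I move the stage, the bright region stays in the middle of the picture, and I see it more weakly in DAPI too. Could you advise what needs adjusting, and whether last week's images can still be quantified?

The likeliest cause is that the laser illumination no longer fills the field evenly, probably because the fiber coupling or beam expansion changed during the service. A pattern that stays put when the stage moves is optical, and it can differ between wavelengths. Last week's images can very probably be quantified after flat-field correction.

1. Before anyone adjusts anything, record reference images with last week's objective, channels and camera settings. Use a concentrated dye solution under a coverslip (fluorescein for 488) or a fluorescent plastic slide. Take the median of about 20 positions per channel, and average about 20 dark frames.

2. Check for a changed setting. If you previously used a cropped chip or extra magnification, the service may simply have reset it, exposing the falloff that many spinning disks have at full field.

3. Repeat the reference with another objective. If the falloff persists, send the images to the engineer and ask them to check fiber seating, collimation and the camera relay. If it appears only at 60x, clean that objective and check its seating.

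4. To correct your data, subtract the dark image from both the data and the reference, normalize the reference to a mean of one, and divide the data by it. Treat each channel separately. Check the result by imaging the same cells at the center and edge, where corrected intensities should agree within about 5 to 10%.

The correction holds provided nothing was saturated and the optics have not changed since acquisition. If they have, estimate the shading from many of last week's fields using BaSiC in Fiji, or compare conditions within the same central region. Avoid comparing absolute intensities across the service visit, since laser power may also have changed, and normalize to controls from each session instead.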